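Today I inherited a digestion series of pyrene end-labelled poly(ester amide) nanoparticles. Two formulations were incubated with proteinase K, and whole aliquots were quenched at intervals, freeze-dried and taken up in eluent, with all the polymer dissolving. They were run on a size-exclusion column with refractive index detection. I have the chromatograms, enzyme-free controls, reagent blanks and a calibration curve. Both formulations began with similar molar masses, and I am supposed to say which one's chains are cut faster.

Does the label complicate this? It would if I were reading pyrene's I_III/I_I in the aqueous dispersion, where the ratio starts water-like, rises on degradation and can partly fall back. But these are refractive index traces of dissolved chains separated by size, so the dye's surroundings play no part. I can proceed normally. I will subtract blanks, calculate apparent molar masses from the calibration, and plot them against time beside the controls. Faster loss of the original polymer peak, with growth of smaller fragments, identifies the formulation that is cleaved faster.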